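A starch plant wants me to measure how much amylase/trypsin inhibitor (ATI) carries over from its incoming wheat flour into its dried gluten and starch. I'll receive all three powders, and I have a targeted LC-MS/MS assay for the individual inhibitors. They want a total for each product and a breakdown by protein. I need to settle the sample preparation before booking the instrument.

First I must compare two extractions on each material, because that choice can change the total. My instinct is hot propanol/Tris/DTT, since it dissolves gluten. Yet in some wheat wholemeals that workflow, with its acetone precipitation, gives less total ATI than mild ammonium bicarbonate. Inhibitors 0.19, 0.53 and WASI read markedly lower, and only WCI reads higher. Not every lab finds the same ranking, and processed powders may have their own.

I'll prepare each material in triplicate by both routes.

For bicarbonate, I'll extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at 22°C. I'll spin for 25 minutes at 3,550 × g each time, then pool and vacuum-dry the supernatants.

For propanol, I'll extract 50 mg twice with 1 mL of 50% 1-propanol in 0.5 M Tris-HCl, pH 8.8, with 1% DTT, for 30 minutes at 60°C. These spins are 25 minutes at 3,750 × g. I'll bring the pooled supernatants to 2 mL and precipitate 1.5 mL with 6 mL of ice-cold acetone overnight at −20°C.

Both sets then get digested and measured against labelled peptide standards. To reach amounts per gram, I'll divide the ATI in each whole preparation by 0.050 g for bicarbonate or 0.0375 g for propanol, since only three-quarters of that extract goes forward. I'll examine the totals and each inhibitor, particularly the four above.

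Carry-over is a comparison between materials, so all three need the same extraction, though that won't guarantee equal or complete recovery from each. Nobody has asked me to quantify the gluten proteins themselves, so dissolving them is no goal in itself. I'll schedule the main run with bicarbonate and change only if propanol equals or beats it for my targets across the three powders.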